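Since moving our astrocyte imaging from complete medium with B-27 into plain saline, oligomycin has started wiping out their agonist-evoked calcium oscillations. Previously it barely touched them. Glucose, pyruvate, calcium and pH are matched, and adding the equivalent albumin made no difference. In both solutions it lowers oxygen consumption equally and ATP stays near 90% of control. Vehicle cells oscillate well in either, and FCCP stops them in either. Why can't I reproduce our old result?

My best bet is that you've lost the antioxidants in B-27. Oligomycin usually hyperpolarises mitochondria and can increase reactive oxygen species (ROS), which disturb IP3 receptors and SERCA. B-27's vitamin E, glutathione, catalase and superoxide dismutase could have masked that without changing respiration or ATP. FCCP collapses the potential needed for mitochondrial calcium uptake, so it would work in either solution.

Oligomycin doesn't act this way in every preparation, so check that it raises ROS in your astrocytes in saline. Use a general ROS indicator, since a superoxide probe alone can miss the rise.

Run these alongside plain saline and your old medium, each with vehicle and oligomycin, using one culture and matched preincubations of about an hour:

1. Compare saline plus 2% B-27 with saline plus B-27 Minus Antioxidants. Rescue by only the complete supplement implicates antioxidants. Follow up with 100 µM Trolox or catalase as a defined replacement, and 10 µM MitoTEMPO to test for a mitochondrial source. If I'm right, they should lessen oligomycin's effect but not FCCP's.
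2. Add 2 mM glutamine and your medium's other amino acids, which support glutathione synthesis and mitochondrial metabolism. This is the likeliest fix if only the old medium protects.
3. Restore bicarbonate and CO2 if you switched to HEPES, since matching bath pH doesn't match intracellular pH.

If both supplements rescue, test their shared ingredients, starting with insulin. If no addition works, image in phenol red-free medium with B-27 and report the dependence on medium, as both results may be real.

Keep illumination low and identical throughout, because imaging adds its own oxidative stress.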